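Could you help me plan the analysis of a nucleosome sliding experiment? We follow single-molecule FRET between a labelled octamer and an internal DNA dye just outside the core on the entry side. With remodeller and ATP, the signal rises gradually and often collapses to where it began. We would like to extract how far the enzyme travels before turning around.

Establish first that it turns around. The dye may impede its own entry into the core, making DNA slip back.

1. Run native-gel sliding assays on your exact substrate and matched unlabelled and exit-labelled versions. Divide product intensity by total nucleosome intensity.
2. If yours remodels less completely, treat collapses as possibly abortive and measure travel using the exit label.
3. Record enzyme without ATP and with a non-hydrolysable analogue, attributing only the excess to hydrolysis. Binding can mimic half the rise, with similarly frequent collapses.

Findings vary between laboratories, so verify both effects in your system.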